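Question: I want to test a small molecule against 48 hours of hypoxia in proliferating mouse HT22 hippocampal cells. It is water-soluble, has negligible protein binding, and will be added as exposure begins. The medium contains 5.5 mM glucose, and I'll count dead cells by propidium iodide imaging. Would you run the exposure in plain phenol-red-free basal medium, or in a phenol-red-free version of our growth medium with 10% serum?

Best answer: The standard argument against serum is that albumin soaks up the drug, which hardly applies to your molecule. More important is that one of these media keeps the cells building and the other may let them idle. A reduced power supply fails under heavy load but can carry a light one indefinitely, so simplifying a medium can inadvertently soften a challenge.

For your cells, the remaining supply is glycolysis, and much of the load is serum-stimulated translation. In basal medium you might find hardly any stained nuclei even with vehicle, leaving no room to detect a rescue.

Start with the growth medium. In human neuroblastoma cells that retain glucose, most hypoxic damage can vanish when serum is omitted, seemingly because less ATP goes into protein. That is one line's behaviour, however, and labs using other cells disagree. Certain glioma and lung cancer lines fare worse with less serum, for reasons unknown, so the direction in HT22 has to be measured.

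Equilibrate both media under 95% N₂/5% CO₂ for about 15 hours and apply them to unstarved cells immediately before hypoxia. Image separate plates at 24, 48 and 72 hours, with normoxic counterparts. If full serum gives substantial but submaximal death, keep it for the drug test. Should your molecule then protect, measure protein synthesis, because it may work simply by slowing translation.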